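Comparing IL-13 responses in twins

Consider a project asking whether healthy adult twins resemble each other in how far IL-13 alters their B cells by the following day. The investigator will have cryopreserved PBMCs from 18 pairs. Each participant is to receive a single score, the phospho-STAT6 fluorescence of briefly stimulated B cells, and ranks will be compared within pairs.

Two people with matching phospho-STAT6 scores need not match a day later. Now and then, a donor's B cells signal strongly but do not upregulate CD23, an observation that still rests on little primary-cell work. Human cells make a shortened splice form of IL-13Rα1, and in an engineered B-cell line, more of it means less CD23 at similar early phosphorylation. It may contribute in donors, but so may differences in survival after thawing.

Test the score before adopting it. Divide each twin's negatively selected B cells between medium alone and medium containing IL-13 at 20 ng/mL. Read phospho-STAT6 in a portion after 30 minutes, and viability, CD19 and CD23 in the rest after one day. The later response is the percentage of live B cells bearing CD23 with cytokine, less the percentage after the same time in medium alone. Starting values are unsuitable for this subtraction because unstimulated cells rapidly lose CD23.

A scatter plot of the two measurements identifies participants to retest. Retain the original score if they track together. If discrepancies reproduce in viable cells, compare the twins on CD23 induction.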